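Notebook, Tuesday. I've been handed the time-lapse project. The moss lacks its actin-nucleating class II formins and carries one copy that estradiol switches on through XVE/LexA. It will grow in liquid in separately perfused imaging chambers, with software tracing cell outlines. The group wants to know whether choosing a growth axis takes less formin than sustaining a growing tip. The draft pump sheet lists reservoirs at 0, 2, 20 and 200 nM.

My first concern is that 2 nM might already be past both transitions. This switch can carry moss from null to nearly normal below 1 nM, and doubling the hormone can change what develops. Faster imaging won't recover a state I never induced.

I'll fill reservoirs with solvent alone and with 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. A ninth gets 1 µM, since ours could be a demanding line and I can't call it saturated or unrescuable otherwise. Any extra expression or recovery there means another run covering 1 nM to 1 µM.

Those low numbers come from a single construct, and liquid may shift things relative to agar. If the changes land elsewhere, I'll bracket them with doublings.

The movies will set the order: which is the lowest dose giving an axis, and which gives sustained extension? I won't discard a visible difference because RT-qPCR can't see it, or expect transcripts to reach the native family's sum. If induced cells stay round, I'll measure expression before adding hormone, because excess might also disturb growth.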